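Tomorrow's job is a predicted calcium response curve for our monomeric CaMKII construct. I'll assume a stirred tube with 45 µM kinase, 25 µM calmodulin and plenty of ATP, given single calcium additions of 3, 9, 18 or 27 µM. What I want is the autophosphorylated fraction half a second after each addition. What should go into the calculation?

Every dose is well short of the 100 µM of calcium sites, and half a second is fast. That is where the easy route, Adair-Klotz for fully loaded calmodulin with only that form binding, can run about a hundredfold above kinetics that track the lobes. The kinetic answer is probably lower because the two lobes are seldom full at once, but unequal constants or different treatment of depletion could open a large gap too.

So I'll adopt the entire kinetic scheme. Each lobe holds zero, one or two ions, which makes nine free states and nine kinase complexes. I'll connect them by mass action, constrain the rates with dissociation data and microscopic reversibility, and conserve each calcium dose across everything. Pairs get a phosphorylation rate near 1 per second with full calmodulin, and a tenth to a twentieth of that with one lobe loaded.

I'll compare with measured phosphorylation before quoting absolute fractions. The curve will come from the kinetic model unless the easy route, run just as I'd use it, agrees at half a second across all four doses.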